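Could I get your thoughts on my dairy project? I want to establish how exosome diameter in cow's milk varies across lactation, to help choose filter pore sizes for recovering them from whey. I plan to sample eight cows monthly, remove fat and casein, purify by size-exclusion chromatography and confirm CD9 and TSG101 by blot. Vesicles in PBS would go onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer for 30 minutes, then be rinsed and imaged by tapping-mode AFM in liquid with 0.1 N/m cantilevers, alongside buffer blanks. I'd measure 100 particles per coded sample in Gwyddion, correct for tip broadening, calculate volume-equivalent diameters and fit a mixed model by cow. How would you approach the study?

Let's follow one vesicle from the column to the gold. It leaves as a rounded, water-filled bag, possibly accompanied by casein remnants and lipid particles. The blots cannot identify individual objects, but casein removal and chromatography make this a reasonable vesicle-enriched preparation. PBS avoids osmotic shock and has no amines to compete for coupling.

Then our vesicle lands. Activated esters tether its proteins, while roughly half the surface, depending on how the thiols assemble, offers hydrophobic methyl groups. Over up to thirty minutes, these can draw the membrane outward or open it so that lipid spreads across the monolayer. A bilayer stretches only a few percent, so a strongly flattened vesicle must lose water or rupture. The rinse then leaves us with deflated caps, patches and the toughest survivors.

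The tip arrives afterwards. Soft cantilevers tapping gently in liquid should limit indentation and avoid drying, and broadening is already corrected. However, that correction cannot restore lost contents, so volume-equivalent diameters would probably run small, and buffer blanks would not reveal it. If membrane composition changes through lactation, spreading could change too, creating an apparent size trend. We could then choose unnecessarily tight filters for the wrong months.

I would keep the sampling, purification and statistical model, with two changes. First, replace octanethiol with a hydrophilic diluent, such as a short hydroxyl-terminated oligo(ethylene glycol) thiol, starting at roughly one acid per nine diluent molecules so that vesicles are lightly tethered. Second, before the monthly series, check the AFM diameters against cryo-electron microscopy of the same early- and late-lactation preparations, accepting the volume conversion only if they agree. I am fairly confident that the present surface risks undersizing, though much less sure by how much.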